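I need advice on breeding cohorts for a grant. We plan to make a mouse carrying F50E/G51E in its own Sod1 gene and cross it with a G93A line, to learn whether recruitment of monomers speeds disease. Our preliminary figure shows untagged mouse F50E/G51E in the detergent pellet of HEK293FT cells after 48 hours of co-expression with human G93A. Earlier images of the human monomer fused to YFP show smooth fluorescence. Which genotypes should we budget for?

Budget for a short cell experiment first, because the figure does not yet show the recruitment on which the cross is based. Both mouse and human F50E/G51E become insoluble without any disease mutant present. Untagged, they reach roughly the level of A4V after 48 hours of overexpression in HEK293FT cells, despite the near-normal folding of the purified monomer. Your YFP images are falsely reassuring, since human fusions look soluble even though the untagged protein pellets.

1. Repeat the fractionation with the untagged mouse monomer alone, holding expression, cells, detergent and harvest time constant. Include wild-type and A4V standards.
2. Divide pellet signal by supernatant signal for each. Appearance in the pellet can support your premise only if the monomer starts near wild type.
3. If it starts high, explore weaker expression or different interface changes before ordering the allele. Neither is an established solution, and any new variant needs a dimerization test.
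4. If the background persists, measure the ratio with and without G93A at both 24 and 48 hours. Present the values side by side, since co-expression may change the background you would want to subtract. Differences indicate influence without proving shared aggregates.
5. Look for fluorescent monomer retained in G93A inclusions after 30 minutes in 0.1% saponin followed by fixation. Mouse monomer fusions form their own inclusions. Human fusions give a cleaner background, but cannot validate the mouse protein.
6. Image every fusion alone and exchange the tags. Count a result that depends on the tag as inconclusive.

If the premise holds, budget for wild-type, monomer-only, G93A-only and double-mutant littermates. The monomer-only group is essential. Transient overexpression does not tell us whether this protein aggregates at physiological levels, so fractionate tissue from those animals before interpreting any pellet from the cross.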